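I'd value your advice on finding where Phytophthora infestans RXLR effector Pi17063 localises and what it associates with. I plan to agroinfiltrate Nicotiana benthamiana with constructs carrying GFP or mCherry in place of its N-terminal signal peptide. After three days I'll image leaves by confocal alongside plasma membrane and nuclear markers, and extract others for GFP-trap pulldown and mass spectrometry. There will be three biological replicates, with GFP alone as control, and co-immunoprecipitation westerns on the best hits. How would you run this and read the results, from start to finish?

The fluorescent protein adds about 27 kDa and could mask a binding surface. However, RXLR effectors generally act through their C-terminal region. Replacing the signal peptide leaves that region free, with the RXLR segment as a spacer, and keeps the protein inside the host cell. Inactivation is therefore unlikely.

Agrobacterium and infiltration mildly stress the leaf, while beads and GFP collect abundant proteins, but the GFP control shares these effects. Extraction releases proteases and phenolics, and detergent can loosen complexes. Cold, brief handling normally keeps those losses manageable.

The plan is sound as it stands. At three days, image undamaged tissue sequentially with the markers, using plasmolysis to help assess peripheral signal, and confirm intact fusion by western blot, since cleaved GFP enters both nucleus and cytoplasm. Extract with roughly 150 mM salt, 0.5% NP-40, protease inhibitors, reductant and PVPP, bind to GFP-trap for one to two hours, wash and submit for mass spectrometry. Rank proteins by consistent enrichment over GFP, then test the best by reciprocal co-immunoprecipitation alongside an unrelated protein from the same compartment. Read reproducible marker overlap as the effector's location, and confirmed hits as associated proteins, whether bound directly or within a complex.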